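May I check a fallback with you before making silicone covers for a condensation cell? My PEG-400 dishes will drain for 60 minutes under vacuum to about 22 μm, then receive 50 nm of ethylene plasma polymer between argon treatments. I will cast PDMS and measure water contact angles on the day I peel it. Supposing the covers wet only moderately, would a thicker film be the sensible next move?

Yes, go to about 200 nm. Adjusting the coating would be premature if you were draining briefly and leaving more than roughly 50 μm of PEG. Those conditions produce incomplete skins and faces as water-repellent as plain silicone. Your hour under vacuum and 22 μm layer rule that problem out. Aging is no concern either, since you will measure fresh covers and the decline takes months.

A 50 nm ethylene film gives only moderate wetting even over well-drained liquid, so thickness is the right thing to change.

Prepare the dishes exactly as you propose, and start with argon at 50 W for 10 minutes. Feed ethylene at 16 sccm and 30 W, holding 0.2 mbar for the first minute and 0.1 mbar for the next nine. Close with 15 minutes of the same argon plasma. Once the skin looks matte and continuous, cast, cure, peel and rinse as usual, expecting angles around 20° or lower. If the thin film falls short, make the 200 nm version your standard.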